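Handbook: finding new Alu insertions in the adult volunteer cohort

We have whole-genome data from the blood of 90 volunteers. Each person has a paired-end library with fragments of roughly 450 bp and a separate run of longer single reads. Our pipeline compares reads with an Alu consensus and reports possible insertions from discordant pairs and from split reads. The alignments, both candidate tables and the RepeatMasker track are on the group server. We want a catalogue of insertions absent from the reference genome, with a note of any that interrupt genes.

Dropping candidates within a few bases of annotated Alus leaves two sources of false calls. Steps 1 to 3 deal with them and matter most.

1. Extract annotations named 7SLRNA, extend them 200 bp each way, and remove every Alu candidate inside, whatever its support. Alu descends from 7SL RNA, so reads from 7SL genes and pseudogenes can match the consensus. RepeatMasker files them under srpRNA, which a SINE/Alu selection misses. Expect to remove few calls, but real coding insertions are so rare that a few errors can distort that list.

2. Measure fragment lengths in each library, starting with an upper percentile as the pad. Extend all Alu-family annotations by that length on both sides, and remove calls inside that have only read-pair support. Unusually long but ordinary fragments reaching into a reference Alu look discordant and can imply insertions hundreds of bases away.

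3. Exempt calls with uniquely anchored long split reads from step 2. They do not depend on fragment length, and the wide mask hides real insertions across much of the genome. If you substitute short split reads, validate calls beside reference Alus first, and retain a narrow mask if artifacts persist.

4. Require two or more supporting fragments on each side of a read-pair call, so that stray pairs cannot create one.

5. Leave unrelated repeat families unmasked, since excluding them sacrifices real insertions.

6. Plot candidate density against distance to the nearest Alu and 7SL annotation for each evidence type. Neither width is proven optimal, so pad until the excess disappears and count the known true insertions lost.

7. Estimate false discovery by PCR on random calls from each method. Test gene-interrupting calls separately, because random sampling misses rare artifacts.

8. Estimate each method's sensitivity as the fraction of the other's validated calls it recovers. Combine them as 1 − (1 − s1)(1 − s2), which is optimistic if the methods share reads.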